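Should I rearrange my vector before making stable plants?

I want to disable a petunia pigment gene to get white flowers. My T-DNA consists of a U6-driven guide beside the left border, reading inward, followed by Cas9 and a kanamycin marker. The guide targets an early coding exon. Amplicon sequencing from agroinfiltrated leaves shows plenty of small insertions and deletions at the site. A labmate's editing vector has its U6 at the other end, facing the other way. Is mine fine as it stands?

Yes, go ahead with the vector you have.

Testing both ends matters when a promoter sits on a repair donor for a large knock-in. There it is meant to open the donor duplex, and a lack of benefit beside one homology arm does not predict what happens beside the other. Your T-DNA contains no donor. Its U6 simply makes the guide, and your mutations come from end joining. The leaf indels already show that the guide and nuclease work, so a rebuild would only delay you.

Follow the ordinary knockout workflow:

1. Check that the target sequence matches both alleles in the cultivar you will transform, and look for close matches in related genes.
2. Transform leaf explants with your present Agrobacterium strain and select on kanamycin. Include untransformed explants with and without selection, to show that the antibiotic works and the tissue can regenerate.
3. Root shoots from separate explants, so that you know the lines are independent.
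4. Amplify and sequence the target from each plant alongside a wild-type control. Resolve mixed traces by deconvolution or amplicon sequencing. More than two alleles in a diploid suggests a chimera.
5. Keep several plants with frameshifts in both alleles. In-frame changes may leave a working protein. Plants with one disrupted allele are useful reserves, since you can recover homozygotes later.
6. Score flower color against wild-type plants grown under the same conditions. Agreement among independent lines makes a tissue culture artifact unlikely.
7. Self the plants, or intercross them if your cultivar is self-incompatible. Genotype the progeny and retain those that carry two disrupted alleles but have lost the T-DNA.

Do not treat the leaf indel percentage as your expected frequency of knockout plants, because infiltrated tissue mixes transformed and untransformed cells. Genotype the first regenerants and use them to judge how many more you need.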